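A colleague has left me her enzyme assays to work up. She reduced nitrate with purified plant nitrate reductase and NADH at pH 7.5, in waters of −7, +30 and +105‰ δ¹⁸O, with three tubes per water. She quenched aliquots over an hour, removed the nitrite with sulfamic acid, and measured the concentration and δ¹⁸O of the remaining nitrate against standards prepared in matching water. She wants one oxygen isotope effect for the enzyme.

Do the different waters give me any reason to keep these tubes apart? They would if I were fitting a nitrite pool that rapidly traded oxygen with water, or nitrate made from such a pool. In that case the label could magnify flaws in the exchange model, and I would need separate fits across graded waters before trusting a common value.

Here the measured pool is leftover nitrate, and the only enzyme is a purified reductase. Nitrate does not exchange oxygen appreciably with water at this pH over an hour. The reduction is effectively irreversible, and the nitrite was removed before analysis. Water oxygen therefore has no meaningful route into what she measured.

I'll do the ordinary pooled Rayleigh analysis. For each aliquot, I'll calculate f, the fraction of nitrate left, and y = 1000 ln[(1000 + δ)/(1000 + δinitial)]. Regressing y on −ln f across all nine tubes gives ε in per mil, positive for normal fractionation. After the usual look at residuals, I'll send her that slope, with an interval that accounts for repeated sampling of each tube.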